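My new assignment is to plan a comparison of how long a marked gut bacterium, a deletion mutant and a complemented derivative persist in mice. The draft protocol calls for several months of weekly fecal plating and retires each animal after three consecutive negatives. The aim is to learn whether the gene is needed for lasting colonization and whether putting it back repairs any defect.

The retirement rule has to go. Mice can carry a strain through two or three months of negative feces, so the draft could exaggerate the defect and understate rescue.

I will hold all animals to one endpoint, collect final feces, and then recover contents from the proximal small intestine, ileum, cecum and colon without carryover. Each sample gets weighed, homogenized, diluted and spread on the same selective medium. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), and one colony gives the detection limit.

Within each segment, I will report the fraction positive and compare loads using Kruskal–Wallis and Dunn's tests. Shedding duration, internal load and distribution each get their own verdict on rescue, since a complement can stop shedding detectably yet resemble wild type inside. A nonsignificant difference will not establish equivalence.

Where feces and segments disagree, I will confirm colony identity. Any plasmid-based selection needs checking against a chromosomal marker. Evidence for hidden carriage is narrow, so these paired samples must show its extent in our organism.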